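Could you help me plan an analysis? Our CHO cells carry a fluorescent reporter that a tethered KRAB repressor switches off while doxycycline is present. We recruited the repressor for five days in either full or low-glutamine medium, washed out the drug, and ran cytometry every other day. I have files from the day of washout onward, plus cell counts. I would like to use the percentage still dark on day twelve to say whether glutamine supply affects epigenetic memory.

First check whether both cultures were equally silenced on the day of washout. Set the dark gate at the 99th percentile of reporter-free cells, then overlay the whole distributions with a never-silenced control. Cells that never shut the reporter down will later look as though they forgot.

If the distributions match, divide each final dark fraction by its initial one. Plot this against doublings as well as days, because slower division can prolong silencing.

If low glutamine shifts the starting distribution, report altered initial silencing and leave memory unresolved. Division rescales cell numbers but cannot make shallow and deep repression equivalent. Should a distinct dark peak exist, you could sort it before washout, check H3K9 methylation by ChIP, and follow it with and without doxycycline. Your conclusion would cover only that subset.

The concern comes from limited evidence in fission yeast, where low glucose weakens tethered silencing before release despite increasing spreading at a native boundary. Glutamine may do nothing similar in CHO cells, and your earliest files will tell you.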